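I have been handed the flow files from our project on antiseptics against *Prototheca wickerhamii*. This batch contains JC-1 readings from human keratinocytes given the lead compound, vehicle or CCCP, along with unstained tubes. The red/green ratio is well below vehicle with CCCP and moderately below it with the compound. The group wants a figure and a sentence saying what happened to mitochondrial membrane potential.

The project name makes me pause. In *P. wickerhamii*, CCCP can push the JC-1 ratio upward even though it should dissipate the potential. The evidence is narrow, but if these were algal samples with a reversed or missing control, I could not assign a direction.

These tubes contain keratinocytes, however, and CCCP lowered their ratio as it should. What the dye does in the antiseptic's target organism has no bearing on this batch. I can use the ordinary reading.

I will gate single cells consistently, subtract the matching unstained background from each channel, and calculate R = red/green. For each replicate, I will then calculate F = R(treated)/R(vehicle). I will also look at red and green separately, as I would for any ratio, to see what drives the fall. The figure will show individual F values for the compound beside those for CCCP, with a line at 1 marking vehicle.

My sentence will be: "The compound lowered the JC-1 red/green ratio in keratinocytes, as did CCCP, consistent with mitochondrial depolarization."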